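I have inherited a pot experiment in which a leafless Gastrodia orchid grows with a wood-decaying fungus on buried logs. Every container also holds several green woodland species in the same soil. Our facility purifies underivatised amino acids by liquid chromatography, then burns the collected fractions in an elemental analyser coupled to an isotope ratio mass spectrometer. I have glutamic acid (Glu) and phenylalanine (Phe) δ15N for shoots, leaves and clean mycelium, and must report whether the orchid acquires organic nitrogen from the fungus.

Does this instrument change the interpretation? I must check standards and recovery, since collecting only part of a peak can bias δ15N. But the larger difficulty arises inside the orchid. A plant fed by fungi can carry Phe some 10–20‰ heavier than its supplier's, alongside almost unaltered Glu. However accurately I measure them, their difference will resemble an autotroph's.

So I will treat each container as a plot and make four contrasts. Two are orchid Glu minus mean green-plant Glu, and the equivalent for Phe. Both need to be convincingly positive given the spread among the companions. The other two are orchid minus mycelium for each compound, where Phe should show the bigger rise. Together, those outcomes would favour organic supply.

Having clean mycelium is valuable, because the expected offsets have a slender basis and I can check them directly. I also need the fertiliser records, as mineral nitrogen uptake could dilute a real signal. If enrichment is near zero, I will report a lack of support without declaring that transfer is absent.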